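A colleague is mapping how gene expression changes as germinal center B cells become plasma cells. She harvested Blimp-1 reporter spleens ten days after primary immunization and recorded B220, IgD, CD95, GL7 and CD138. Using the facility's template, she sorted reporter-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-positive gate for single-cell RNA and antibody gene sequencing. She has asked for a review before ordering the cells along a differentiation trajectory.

The trajectory is likely to be missing its later part. GL7 appears to decline as Blimp-1 increases, so the template favors early cells, and analysis cannot restore cells that were never collected.

She should reopen the cytometry files, remove the GL7 requirement, and plot GL7 against the reporter. Counting the bright cells with little or no GL7 will show how much she missed. The next sort should include them along with the dim and bright GL7-positive cells, as all three groups are mutated.

Taking every reporter-positive cell would create another problem. GL7-negative dim cells are mostly germline and probably extrafollicular, yet software could place them as intermediates. They should be excluded, as should conventional B220-intermediate, CD138-positive plasma cells, which are mainly unmutated at this stage. CD138 alone is no reason for exclusion, since late germinal center cells express it too. Index sorting will help refine that border.

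These assignments rest on limited mutation data without lineage tracing. She should sequence a few cells from each kept and excluded group before trusting the ordering.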